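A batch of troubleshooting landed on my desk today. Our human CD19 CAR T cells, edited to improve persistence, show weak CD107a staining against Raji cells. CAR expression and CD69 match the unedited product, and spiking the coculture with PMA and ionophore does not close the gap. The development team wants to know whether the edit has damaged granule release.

What did that spike actually bypass? It replaced antigen receptor signalling, but the cells still needed integrins to secrete strongly against targets. Poor adhesion or force transmission could explain the gap, even if centrosome polarisation proves normal.

The missing comparison is drugs without Raji cells. I'll measure CD107a and CD69 at 90 minutes with nothing, drugs (10 ng/mL PMA, 1 µM A23187), targets, and both, including 10 µg/mL LFA-1 blocker or isotype. Then I'll subtract drugs alone from both. Losing only that increment suggests contact failure. A lower drugs-only signal suggests a secretory fault, if unedited cells clearly beat background.

I'll also count conjugates as a fraction of all T cells and check ICAM-1 on the targets. If contact looks weak, ICAM-1 adhesion and DNA tension probes come next.

This reasoning rests mostly on cultured mouse cells, and reports elsewhere are mixed. Our human cells might degranulate strongly to drugs alone, so I'll check the unedited product first. I can't yet tell the team that the granules are at fault.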